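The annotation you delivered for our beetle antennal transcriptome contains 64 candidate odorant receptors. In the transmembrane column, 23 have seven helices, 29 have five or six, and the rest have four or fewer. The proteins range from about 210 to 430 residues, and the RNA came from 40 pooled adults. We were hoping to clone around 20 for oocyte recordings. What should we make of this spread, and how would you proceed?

The spread most likely reflects incomplete transcripts and imperfect helix prediction. Insect odorant receptors have seven helices and usually run to about 370 to 430 residues, but predictors often miss one or two, and even a generally accurate tool can repeat a mistake across related proteins. A 400-residue protein called as six is probably fine, whereas one of 210 is almost certainly a fragment. I wouldn't use our helix column to choose clones.

1. Sort by completeness. Look for a start codon, a stop codon and end-to-end alignment with receptors from related beetles. An upstream in-frame stop supports the start. Check doubtful cases with DeepTMHMM or AlphaFold, expecting a cytoplasmic N terminus. Miscounting isn't a problem for every tool or family, so try your predictor on a few known functional beetle receptors first.

2. Collapse redundant entries. Pooling 40 adults introduces alleles that can split or duplicate assemblies, so inspect pairs above roughly 95 to 97% identity, allowing for recent duplicates.

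3. Find Orco, which you need to coexpress with every receptor. It is normally about 480 residues, longer than anything in this set, so it is probably truncated or listed separately. Search the whole assembly with Tribolium Orco.

4. Choose about 25 complete candidates to end up with 20. Favour high expression and a spread across the tree, or relatives of known pheromone receptors if that is your interest. Rescue attractive partials by RACE or from a genome.

5. Amplify from antennal cDNA with a proofreading polymerase, clone into an oocyte vector with a Kozak sequence, and sequence three to five clones each to separate alleles from PCR errors. Synthesis is quicker where reads support the whole coding sequence.

6. Inject about 25 ng each of receptor and Orco cRNA, and record after three to seven days at 18 °C.

Test Orco first with the agonist VUAA1, and include Orco-only and water-injected controls. Some intact receptors will stay silent because they express poorly or your panel lacks their ligand.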